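# A stronger metal chase can slow tracer loss

In a bacterial pulse-chase efflux assay, adding more unlabeled metal does not always release label faster. In zinc-replete *Cupriavidus metallidurans* lacking its resistance plasmids, a 1 mM zinc chase in buffer gives roughly 40% slower initial net radiotracer efflux than a 0.1 mM chase. Raising the chase to be safe can therefore make a strain look like a poorer exporter.

The chase is also a dose of metal. In growth medium, 1 mM leaves this strain with about ten times as much cell-associated zinc as 0.1 mM, a load that radioactivity cannot reveal. The higher dose is also near the concentration reported to halve its growth (IC50). The likely reason for the slowdown is overload, which could inhibit the cells or dilute the tracer inside them, although zinc precipitating or binding outside the cytoplasm could instead trap label. Either way, slower label loss does not by itself mean less total export.

In cells starved of both zinc and magnesium, the fitted initial rate also falls at 1 mM, but the time courses barely differ. With a stable zinc isotope in growth medium, both doses leave about the same label after 20 minutes. Whether the slowdown extends to other metals or species, or whether IC50 predicts its onset, isn't established. A 1 mM chase is fine for the resistant, plasmid-carrying strain, which shows no slowdown. After growth in 0.1 mM zinc, that strain shows efflux with a 1 mM chase but none detectable with 0.1 mM.

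- For the zinc-replete, plasmid-free strain, use 0.1 mM rather than 1 mM. A 20-minute pulse with 1 µM radioactive zinc, followed by a 20-minute chase, works. The fix is partial, because even 0.1 mM roughly doubles cell-associated zinc in growth medium and is not expected to stop tracer uptake.
- In other systems, split one tracer-loaded batch between your usual chase and a tenfold lower one that still greatly exceeds the tracer. Compare the fraction of label retained over time. If the stronger chase consistently leaves more label, try the lower dose first.
- Keep that excess over the tracer even in very sensitive exporter mutants, where a dose well below the IC50 may barely chase. A 0.1 mM chase gives measurable efflux in such mutants of this species, but it far exceeds their reported IC50, so their slow rates could partly reflect overload.

By default, take 0.1 mM zinc over 1 µM tracer as a starting point to adjust, and read the result as a net rate at that dose. Reserve a 1 mM chase for highly resistant strains such as the plasmid-carrying one.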